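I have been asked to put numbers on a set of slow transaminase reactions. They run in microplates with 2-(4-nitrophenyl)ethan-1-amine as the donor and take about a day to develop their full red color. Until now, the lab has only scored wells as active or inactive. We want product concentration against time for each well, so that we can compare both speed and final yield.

Most people would incubate upright and resuspend the red precipitate before each reading, but that opaque suspension is only semi-quantitative. I will seal with clear adhesive film and shake the plate upside down, letting the solid gather on the adhesive in a transparent layer.

Whenever a reading is due, I will turn the plate upright, measure at 440 nm through the seal, and resume inverted shaking. The film carries the signal, so replacing it would make later values too low. Identically treated, fully reacted pyruvate standards will calibrate the response up to 1.0 mM product.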